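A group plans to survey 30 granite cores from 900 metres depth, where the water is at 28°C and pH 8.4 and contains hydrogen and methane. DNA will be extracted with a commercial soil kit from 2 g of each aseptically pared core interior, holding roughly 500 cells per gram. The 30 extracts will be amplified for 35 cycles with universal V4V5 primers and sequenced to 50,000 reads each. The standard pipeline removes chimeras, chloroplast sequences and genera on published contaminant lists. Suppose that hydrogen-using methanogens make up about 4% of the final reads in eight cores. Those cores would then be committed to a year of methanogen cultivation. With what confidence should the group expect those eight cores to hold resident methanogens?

Each extraction starts with about 2 g × 500 cells per gram = 1,000 cells. Even with perfect recovery and no foreign DNA, 4% represents roughly 0.04 × 1,000 = 40 cells, ignoring gene copy number and primer bias. Losses on granite and in the kit could leave only a handful of templates, and deep sequencing merely recounts their copies.

The habitat is plausible, since the temperature, pH and hydrogen all suit methanogens. However, the methane could be abiotic or transported, and suitable water does not single out these eight cores.

Could the signal have entered during handling? Aseptic paring largely answers surface contamination, although drilling fluid can penetrate microfractures. It does nothing about DNA in the kit and PCR reagents, which can rival or exceed that from 1,000 cells and is readily amplified in 35 cycles.

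The contaminant filter cannot establish what this reagent lot or laboratory contributed, and no blanks are described. Filtering also inflates whatever survives. If 90% of reads were discarded, the final 4% would be only 4% × 0.1 = 0.4% of the original library.

In the signal's favour, methanogens are not typical reagent contaminants, and uniform contamination should affect more than eight cores. Yet trace contaminants appear sporadically at a few copies per tube, as can carryover between samples. Patchy residents and stray DNA could therefore give the same pattern. Even authentic DNA might come from dead cells.

The group should have low confidence that these eight cores hold resident methanogens. Residence is plausible and contamination is unproven, but this design cannot separate them or support a numerical probability. Cultivation should depend on two checks: sequencing several process blanks alongside each extraction batch, compared before filtering, and detecting the methanogen gene mcrA above blank levels in a larger, fresh interior portion extracted with different reagents. Only cores passing both would justify the year.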